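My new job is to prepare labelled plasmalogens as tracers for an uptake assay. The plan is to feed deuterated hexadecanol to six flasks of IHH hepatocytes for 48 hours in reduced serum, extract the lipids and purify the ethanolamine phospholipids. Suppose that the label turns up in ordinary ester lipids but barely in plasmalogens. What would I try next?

I am using cells as a factory on the strength of their tissue of origin. If a particular line lacks a step in the pathway, extra starting material just goes elsewhere, and the poor yield masquerades as a feeding problem.

Label in ester lipids would show that the alcohol gets in. To form an ether bond, though, it needs alkyl-DHAP synthase inside peroxisomes. That enzyme carries a PTS2 signal, and IHH cells are missing its receptor, PEX7. They make very little plasmalogen, however normal their catalase staining and β-oxidation appear. Raising the dose or extending the incubation would waste expensive label. Adding PEX7 restores import, but I would still have to demonstrate metabolic recovery.

My next move, and better my first, is to label control skin fibroblasts. HepG2 would be easier to grow in bulk, but its plasmalogen content varies between labs and can be very low. Before considering it, I will assay our stock beside the fibroblasts, taking the ratio of C16:0 or C18:0 dimethylacetal to the matching methyl ester. If it falls short, I will stay with fibroblasts, and confirm incorporation in one flask before committing the remaining label.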